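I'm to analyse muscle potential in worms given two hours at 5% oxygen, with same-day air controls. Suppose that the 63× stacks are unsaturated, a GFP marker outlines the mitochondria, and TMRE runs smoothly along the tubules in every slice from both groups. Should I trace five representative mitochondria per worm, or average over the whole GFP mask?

A broad average makes me pause, since it absorbs any new stained object that a treatment creates. Severe hypoxia produces mitochondrial protein aggregates that take up TMRE, even in wild-type worms. They can prop up the signal and disguise depolarization, which is why one excludes those puncta and counts them separately.

For that bias to arise, there must be bright spots in the mask. Smooth staining throughout, at this resolution, means that I have none to remove. Tracing a handful would only discard data and invite my own selection bias. I'll subtract the unstained background, average over the whole GFP mask in the in-focus slices, and normalize each worm to the air controls.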